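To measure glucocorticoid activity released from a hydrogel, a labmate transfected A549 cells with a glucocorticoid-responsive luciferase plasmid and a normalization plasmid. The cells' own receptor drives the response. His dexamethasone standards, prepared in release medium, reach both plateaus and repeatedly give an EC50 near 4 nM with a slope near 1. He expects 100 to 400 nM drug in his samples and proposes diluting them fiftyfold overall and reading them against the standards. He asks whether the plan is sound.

The plan is sound. An EC50 from transfected cells deserves suspicion when the receptor itself comes from a transient plasmid and the number is used to predict a stable sensor's performance. Receptor gene dosage then varies greatly among cells, and sensitivity can look much worse than it would after integration. His receptor is expressed from its native gene, so that concern does not apply and there is no reason to build a receptor line.

Fiftyfold dilution puts the samples at 2 to 8 nM. With a slope of 1, the fractional response is c/(c + EC50), so they will span about one third to two thirds of the range, where interpolation works well.

He should run vehicle, standards and triplicate samples on each plate, matching the final proportion of release medium. After confirming that samples exceed the vehicle mean plus three standard deviations, he can read concentrations from that plate's fitted curve and multiply by fifty. Any sample near a plateau should be repeated at another dilution.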